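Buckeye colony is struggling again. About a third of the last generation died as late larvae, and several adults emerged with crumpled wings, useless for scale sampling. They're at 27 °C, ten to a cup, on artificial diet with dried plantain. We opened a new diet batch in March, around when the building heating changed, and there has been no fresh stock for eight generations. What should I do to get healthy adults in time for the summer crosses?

I'd order fresh stock now and, while waiting, rear a clean line from disinfected eggs at low density. My best bet for the larval deaths is infection helped by crowding, with dry air or the diet behind the crumpled wings. At five weeks or so per generation, you should fix all three together.

Buckeyes are prone to a densovirus, and larvae that turn sluggish, fail to pupate or die limp point to infection. Discard affected cups, clean surfaces with 10% household bleach and use new containers. Treat eggs with about 5% household bleach for two minutes and rinse well, trying a small batch first. Rear two or three larvae per ventilated cup, ideally singly in the last instar, and replace food before it fouls. Your 27 °C is fine.

Put a logger beside the cups, since the heating change may have dried the air or introduced temperature spikes. Aim for 60 to 70% humidity without condensation. Hang pupae in a mesh cage with several wingspans of clear space beneath, because adults that fall or can't hang freely will crumple however healthy they are.

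The March diet is also suspect, as stale vitamins or too little linolenic acid can cause failed wing expansion. Get a different lot, keep it cold, and move your most valuable larvae onto washed, unsprayed Plantago lanceolata.

To separate the causes, split several families among the March diet, the replacement and fresh leaves, with about thirty larvae on each. Trouble confined to the March batch implicates diet, whereas deaths clustered by cup suggest infection. If everything recovers, it was hygiene or rearing conditions. Poor hatching and particular families failing on every food suggest inbreeding, which is plausible after eight generations.

Quarantine the newcomers for a generation, then outcross using twenty or more parents if you can. If your own line keeps dying, get cadavers tested for densovirus by PCR and run the summer crosses from the new stock alone.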